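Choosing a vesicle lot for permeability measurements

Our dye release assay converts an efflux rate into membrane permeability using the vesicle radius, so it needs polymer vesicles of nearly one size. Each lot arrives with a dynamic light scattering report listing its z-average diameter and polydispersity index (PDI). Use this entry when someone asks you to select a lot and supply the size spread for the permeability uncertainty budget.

1. Use PDI only to shortlist lots. Aggregates inflate it and small particles barely register, so values under 0.1 do not guarantee uniformity, and nearby values can rank backwards.
2. Inspect shortlisted lots by transmission electron microscopy, because scattering can overlook small spheres.
3. Fit small-angle X-ray scattering with a vesicle model, because its fringes respond directly to radius spread. Select the pure vesicle lot with the smallest relative standard deviation in radius.
4. Propagate that spread into the permeability. Never substitute √PDI, which can err in either direction.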